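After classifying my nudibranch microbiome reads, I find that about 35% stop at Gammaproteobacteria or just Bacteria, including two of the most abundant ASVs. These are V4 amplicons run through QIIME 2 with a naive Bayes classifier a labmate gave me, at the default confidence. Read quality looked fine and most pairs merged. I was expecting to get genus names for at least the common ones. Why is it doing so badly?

Most likely the classifier's reference lacks close relatives, as nudibranch symbionts are often undescribed. Those stopping at Bacteria may instead be host mitochondrial or other off-target DNA. BLAST the two abundant ASVs against NCBI nt to tell which. Remove host matches, but keep those matching uncultured marine bacteria.

If they closely match named genera, suspect the classifier, which may be old or trained on another region. Check its provenance in QIIME 2 View, confirm your primers were trimmed, and rerun with a current SILVA classifier, either full length or trained for your primers.

If they remain unnamed, place them in a tree with their closest hits and report them at the supported rank. Lowering the confidence mostly adds unreliable names, and ASV diversity analyses work without them.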